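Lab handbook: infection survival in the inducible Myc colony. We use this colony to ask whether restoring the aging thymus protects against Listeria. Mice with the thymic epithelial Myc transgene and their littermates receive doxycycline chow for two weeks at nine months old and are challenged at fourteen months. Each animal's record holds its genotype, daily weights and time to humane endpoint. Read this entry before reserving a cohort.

1. Induce at least triple the transgenics needed, because only about a third regrow the thymus. Pilot this uncertain rate.
2. Calibrate ultrasound volume against thymic cell counts in uninfected young, aged and induced mice, because reporter expression cannot identify regrowth. Start with a cutoff at 1.5 times mean aged-control cellularity.
3. Scan and classify everyone before challenge, because infection shrinks the thymus within days.
4. Analyze enlarged transgenics, unenlarged transgenics, treated littermates and young controls separately, because pooling dilutes any benefit. Report the pooled comparison alongside.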